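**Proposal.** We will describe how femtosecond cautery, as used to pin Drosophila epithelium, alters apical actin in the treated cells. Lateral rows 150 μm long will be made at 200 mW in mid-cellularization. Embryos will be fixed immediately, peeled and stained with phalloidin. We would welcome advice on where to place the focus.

**Review.** Pinning raises the question of whether an attachment must survive some later disturbance. Microneedle patches, for example, can rise out of skin after liquid is added, making a drug seem unable to penetrate. Similarly, cautery a few micrometres inside the cells gives an anchor that lets go when invaginating mesoderm pulls on it, so tissue believed to be restrained moves again.

That failure needs living tissue under traction. These embryos are fixed before gastrulation starts, so the pull never comes. The natural choice is therefore sound. Focus in the apical cytoplasm, about 2 μm down, beside the actin you want to study, use 40 ms exposures, and fix as proposed.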